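How much does passing an easy test prove? A urea crystal modelled with automatically generated LigParGen parameters has acceptable dimensions after energy minimization. Simulated at room temperature, it collapses into disorder, probably because its charges are too strong.

Likewise, hormone-deficient fly larvae fed cholesterol can manage one moult, probably on residual enzyme activity, and then stall. In both cases, success is declared before the hardest demand arrives.

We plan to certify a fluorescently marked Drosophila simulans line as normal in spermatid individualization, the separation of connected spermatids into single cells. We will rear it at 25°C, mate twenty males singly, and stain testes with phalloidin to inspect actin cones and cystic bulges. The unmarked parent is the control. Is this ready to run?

This plan also stops short of the demanding step, so later failures would count as successes. Orderly cones resemble the minimized crystal, since they can travel without wrapping each spermatid. Offspring resemble the single moult, since partial function is enough to produce them. A defective line could be certified.

In D. melanogaster, fertility, coordinated cones and large bulges can accompany complete failure in about half the cysts. That is only grounds for suspicion in simulans, but electron microscopy can settle it. Cross-section testes from several marked and parental males aged two to four days. In mature cysts, score whether each spermatid has its own membrane and, separately, whether its cytoplasm is cleared. Certify the line only if both scores match controls within a preset margin.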